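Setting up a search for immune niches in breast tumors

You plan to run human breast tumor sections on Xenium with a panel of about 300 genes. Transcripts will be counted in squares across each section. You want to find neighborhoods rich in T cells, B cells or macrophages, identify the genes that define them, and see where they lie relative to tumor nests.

If you use independent component analysis, check the bin width before processing the cohort. Cell-sized squares look attractive, but in mouse brain with comparable panels they can turn many components into single-gene maps, which would be a poor basis for naming niches. Lung tumors yield immune and stromal signatures at 24 µm with about a thousand genes. Neither tissue settles the width for your breast panel.

To check, bin one representative section at 10, 20 and 40 µm. In each version, exclude bins below five transcripts, normalize all genes with sctransform and fit 100 FastICA components. Point each one's most extreme weight in the positive direction, require kurtosis above 3, and cluster on those with interpretable genes and maps.

List the genes with absolute loading z-scores of 3 or higher. Record how often a list has one member, but look chiefly for coherent groups, such as CD3D, CD3E and TRAC if your panel includes them.

If immune markers and clusters both hold together at 10 µm, use it. Otherwise, process the cohort at the narrowest width that keeps both intact.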